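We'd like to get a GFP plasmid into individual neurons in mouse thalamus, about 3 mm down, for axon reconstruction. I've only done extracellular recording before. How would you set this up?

I'd use blind juxtacellular electroporation, which builds on your recording skills. Practise with Neurobiotin first, ideally in cortex.

1. Pull long-shanked glass pipettes of roughly 10 to 15 MΩ. Fill with endotoxin-free CAG-GFP at 100 ng/µl in filtered internal solution (in mM: 125 potassium gluconate, 10 NaCl, 20 HEPES, 3 Mg-ATP, 0.4 Na-GTP; pH 7.3, 290 mOsm). Saline or ACSF can record well yet label nothing.
2. Use equipment that both records and delivers the pulses, such as an ELC amplifier.
3. Descend under positive pressure, reduce it near the target, and take 2 µm steps until resistance rises 8 to 10 percent. Release pressure and confirm spikes, evoking them if necessary (2 to 5 ms, 10 to 200 nA).
4. Start with -10 V, 0.5 ms pulses at 50 Hz for one second, then withdraw slowly.
5. Try several widely spaced cells, allow two to three weeks, and immunostain for GFP.

Expect low initial yields, and pilot two or three mice, since these are cortical settings. If you don't need each cell's physiology, dilute Cre AAV with Cre-dependent GFP AAV is easier.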